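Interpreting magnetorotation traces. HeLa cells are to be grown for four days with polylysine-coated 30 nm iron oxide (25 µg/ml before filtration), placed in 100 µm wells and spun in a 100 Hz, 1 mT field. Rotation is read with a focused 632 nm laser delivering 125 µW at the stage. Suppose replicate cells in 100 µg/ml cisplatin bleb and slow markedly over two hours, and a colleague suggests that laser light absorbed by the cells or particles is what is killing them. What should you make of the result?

Rotation slows when drag increases, so a cell that swells or throws out blebs takes longer to turn. Could the laser be causing that damage? Water carries heat away very efficiently at this scale. Even if a cell of 10 µm radius absorbed the entire 125 µW, its surface would warm by only about 2°C. The cell is nearly transparent at 632 nm, and its particles should absorb at most a few percent of the beam, giving a rough rise of 0.1°C or less. Photochemical injury is also unlikely, since red light is weakly absorbed and no photosensitising dye has been added.

By comparison, 100 µg/ml cisplatin is about 330 µM, many times the concentration needed to kill HeLa cells. Drug-free cells recorded in the same way provide the usual baseline and should keep a fairly steady period.

The laser is an improbable culprit. Read the traces as cisplatin-induced injury, consistent with the early stages of cell death, with blebbing increasing the drag and slowing the rotation.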